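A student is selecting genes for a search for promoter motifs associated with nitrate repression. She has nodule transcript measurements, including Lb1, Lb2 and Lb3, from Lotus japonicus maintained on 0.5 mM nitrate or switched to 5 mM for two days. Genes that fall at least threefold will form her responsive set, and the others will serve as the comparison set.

**1. Why might she put a responsive gene in the wrong set?**

Her maintenance solution may have triggered part of the response already. A concentration that leaves nodulation intact can still lower leghemoglobin transcripts, by about a third to over a half after two days at 0.5 mM. She measures only the decline that remains.

**2. Suppose a gene truly falls fourfold, and the maintenance solution alone halves it. Does it pass her cutoff?**

It fails. For the same treated endpoint, apparent fold repression = true fold repression × (1 − f), where f is the fraction already lost. She would see 4 × 0.5 = 2, and the promoter would contaminate her comparison set.

**3. How should she obtain a trustworthy list?**

She should withhold nitrogen from inoculation onward and, at four weeks, supply 0, 0.5 or 5 mM KNO₃, or 5 mM KCl, for two days. After a simultaneous harvest, she should apply her cutoff to the ratio of expression at 0 mM to that at 5 mM. The separate 0.5 mM group reveals especially sensitive genes. It cannot establish what continuous feeding did, which would require another group.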